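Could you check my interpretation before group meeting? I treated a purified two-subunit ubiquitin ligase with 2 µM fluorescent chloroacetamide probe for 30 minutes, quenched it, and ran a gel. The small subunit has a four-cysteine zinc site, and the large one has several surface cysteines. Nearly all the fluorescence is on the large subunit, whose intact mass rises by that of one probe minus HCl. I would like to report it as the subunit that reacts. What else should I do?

A hasty verdict that the label had wandered from the zinc site would throw away a sound assignment. Such wandering happens with rabeprazole-type probes, which attach through a disulfide. Free thiols can attack that bond and carry the label to another chain, so those experiments need N-ethylmaleimide present throughout a brief incubation.

Your probe is a chloroacetamide, and the mass shift fits ordinary alkylation. The thioether it makes with cysteine does not exchange with other thiols, so the label remains where it formed. Capping thiols beforehand would probably just block the residue you want to find.

Keep your order of labelling, quenching and running the gel. Include a lane without probe to check background, and stain for total protein to confirm band identity and loading. Run a short concentration series to see whether the preference holds at lower doses, and compete with the untagged compound to test whether labelling is saturable. You can report the large subunit as the main reacting chain. To name the residue, map the modified peptide and mutate that cysteine.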